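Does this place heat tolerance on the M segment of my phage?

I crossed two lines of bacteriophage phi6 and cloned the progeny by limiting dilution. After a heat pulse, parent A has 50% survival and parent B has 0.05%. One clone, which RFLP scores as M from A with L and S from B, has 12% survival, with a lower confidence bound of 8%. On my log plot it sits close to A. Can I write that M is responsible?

A stock cloned by dilution can hold both parents' versions of a segment while its digest shows only one. Several particles may have founded it, and the second version may amplify poorly or give a faint band.

Work out how much tolerant phage would mimic your result, using linear values and your lower bound: f = (observed − low)/(high − low) = (8 − 0.05)/(50 − 0.05), or about 16%. A digest could miss that, and so could Sanger sequencing, which needs roughly 15–25%. Measure your own limit for each segment with known blends of A and B.

Sequence L, M and S from the passage you heated, alongside both parents. Look in the raw traces for both alleles at several sites, and note any new mutations, since these could also affect survival.

Then plaque-purify again, and genotype and heat several subclones. Disagreement suggests a mixture. Agreement still leaves shared mutations, so add reassortants from independent crosses and the reciprocal genotype.

Until tolerance follows M through verified clones, write that the detected genotype implicates M, with mixture and additional mutations not excluded.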